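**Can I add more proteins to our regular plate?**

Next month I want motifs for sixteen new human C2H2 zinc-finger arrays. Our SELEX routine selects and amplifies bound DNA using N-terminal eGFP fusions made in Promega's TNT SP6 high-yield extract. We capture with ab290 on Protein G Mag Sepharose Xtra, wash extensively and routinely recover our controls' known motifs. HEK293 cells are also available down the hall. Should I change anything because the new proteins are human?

You can use your routine as it stands. The time to worry is when human C2H2 arrays for bead SELEX come from HEK293 lysate or E. coli-based translation. Those yield a motif in under one case in five, compared with about one in two for wheat germ extract, so many real binders appear inactive.

Your TNT SP6 high-yield reagent is wheat germ extract. You also use the fusion design, antibody and beads that go with the better success rate, along with thorough washing. Whichever of those features deserves the credit, you already have it, and you have no reason to run a source comparison first.

Allow 5 µL of expression reaction per selection per cycle, include your normal controls and carry out the usual rounds. Accept motifs that reproduce, with confirmation from another assay where you can get it. Plan for roughly half the proteins to succeed. Any blanks can get a later attempt in lysate and be recorded as unresolved if that also fails. Put all sixteen on your regular plate.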